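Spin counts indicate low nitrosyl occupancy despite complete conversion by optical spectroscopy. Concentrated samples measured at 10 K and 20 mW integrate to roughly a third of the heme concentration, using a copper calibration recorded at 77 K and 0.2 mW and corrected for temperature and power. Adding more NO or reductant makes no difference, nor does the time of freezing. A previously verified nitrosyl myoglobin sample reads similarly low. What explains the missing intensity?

Microwave power saturation is by far the likeliest explanation. Ferrous heme nitrosyls relax slowly at 10 K, and at 20 mW the signal no longer grows with the square root of power, so the usual correction undercounts the spins. The low result for verified myoglobin also points to the measurement, and your samples are probably fully converted.

The quickest check is to rerun the same tube at 77 K and 0.2 mW alongside the copper standard, with matching tubes, fill heights and settings. Both your protein and myoglobin should return to about one spin per heme, within the usual 10 to 20% uncertainty.

If you need to work at 10 K, record a power series down to a few microwatts and choose a power where the double integral divided by the square root of power is constant. Quartering the power should halve the signal. Test the copper separately, because it also saturates readily at that temperature.

Should a shortfall remain only at 10 K, suspect the temperature reading, since a sample actually at 15 K would count a third low. Measuring the standard at the same temperature cancels that error. If it persists at 77 K too, check sample positioning, the integration baseline and the copper concentration, using the verified myoglobin as your standard in the meantime.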